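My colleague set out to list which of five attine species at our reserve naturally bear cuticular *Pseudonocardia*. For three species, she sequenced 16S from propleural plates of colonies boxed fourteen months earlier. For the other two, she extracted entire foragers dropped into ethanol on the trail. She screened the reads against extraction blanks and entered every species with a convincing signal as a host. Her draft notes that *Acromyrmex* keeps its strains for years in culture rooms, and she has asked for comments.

All five species should currently be entered as unknown. The boxed colonies had time to pick up cuticular Actinobacteria, including *Pseudonocardia*, that their wild relatives lack. Blanks cannot expose this, since the bacteria really are growing on the ants, and the *Acromyrmex* argument does not transfer to other genera. The trail samples include guts, where some lineages keep *Pseudonocardia* too similar to distinguish by 97% clustering.

She should look for spare field-preserved workers, then collect enough to cover newly emerged ants and foragers from several nests per species. Plates and guts need separate, direct sequencing, with faint signals judged against both blanks and established field carriers.

Consistent detection on field plates earns a host entry. Adequately sampled negative plates earn a local absence for that body site, and any conflicting boxed positive becomes probable laboratory acquisition. When all n independent nests are negative, she should give the 95% upper prevalence limit, 1 − 0.05^(1/n), which assumes reliable detection. Acquisition is thinly documented, so workers saved when her colonies were first dug would be especially valuable for checking it.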